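Shine a laser through a vaccine antigen fused to a self-assembling peptide, and you may detect no particles. Yet that fusion can raise far more antibody than the antigen alone, possibly by assembling weakly in tissue. A minimum-size rule would discard it.

Or look at cultured neurons given tetanus toxin with a fluorescent label. Traces of toxin can silence a terminal without any visible glow, so a brightness rule calls it active. Both rules confuse the usual outward sign with the property we care about.

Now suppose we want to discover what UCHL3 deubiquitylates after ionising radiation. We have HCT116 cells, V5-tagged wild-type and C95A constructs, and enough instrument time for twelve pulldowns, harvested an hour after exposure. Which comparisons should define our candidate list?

We too must pick an outward sign, and will miss whatever lacks it. The customary one, our particle or glow, is accumulation on the catalytically dead bait. But this cysteine-to-alanine mutant can lose a substrate that wild type retains, probably because free ubiquitin has taken the seat. The evidence is narrow, resting on Ku80, a substrate in vitro, but that is just the sort of repair protein we would hate to overlook.

So divide the twelve among wild type, mutant and tag alone. Wild type against tag is a full discovery comparison, as is mutant against tag. Pool their hits, and use the bait-normalised mutant-to-wild-type ratio only to describe them. When a protein repeatedly appears with wild type alone, keep it as a candidate substrate and test catalysis separately.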